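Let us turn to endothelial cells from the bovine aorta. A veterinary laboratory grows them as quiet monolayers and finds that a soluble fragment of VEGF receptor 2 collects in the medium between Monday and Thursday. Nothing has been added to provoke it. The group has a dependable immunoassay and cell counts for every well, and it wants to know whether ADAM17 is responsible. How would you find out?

Most of you would add BB-94 or GM6001 and cross off ADAM17 if the fragment kept appearing. Those compounds serve well for short bursts of stimulated shedding. Over several unstimulated days, however, ADAM17-dependent release can continue almost unabated, even with generous daily doses. We do not know the cause, or how widely this holds, because the evidence covers one substrate in one cell type.

So whatever the drugs do, deplete the enzyme and keep it depleted. Use two lentiviral shRNAs against different parts of the bovine transcript, with a non-targeting control. Blot at the beginning and end of the three days, and compare the fragment released per cell across biological replicates. If both hairpins bring it down, you have shown dependence, though not direct cutting. To dismiss ADAM17 as a major source, you need deep depletion and an unchanged result precise enough to exclude a meaningful drop.

Get a second opinion by overexpressing TIMP-1, TIMP-2 and TIMP-3 one at a time, checking that the cells survive. Suppression by TIMP-3 alone fits ADAM17. Because TIMP-3 also blocks other proteases, the knockdown has the final word.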